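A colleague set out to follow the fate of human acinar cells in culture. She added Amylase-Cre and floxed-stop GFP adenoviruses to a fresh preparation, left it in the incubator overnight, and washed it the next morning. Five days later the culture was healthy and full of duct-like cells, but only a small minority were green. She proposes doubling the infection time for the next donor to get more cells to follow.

A second warm day is unlikely to help much. The shift towards a duct-like state also switches off the amylase promoter, so vector that arrives late makes little Cre. Many of her unlabelled cells may well have been acinar.

She should give the long exposure at 4°C, where the cells stay differentiated and adenovirus can still transduce them. Freshly washed clusters go into cold serum-free medium with both viruses, each at a multiplicity of 100, and remain refrigerated overnight. A brief cold exposure is not dependable. In the morning she should remove unbound virus, supply medium with 5% fetal bovine serum, and return to 37°C, reading GFP about five days afterwards. Labelling can approach three cells in ten.

Support for this approach is still narrow, so she should divide the next preparation between cold and warm nights. A constitutive GFP vector will test delivery, the reporter alone will test leakage, and early amylase staining will test specificity. If infection has to be postponed, the tissue can wait up to about a week in cold medium containing serum.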